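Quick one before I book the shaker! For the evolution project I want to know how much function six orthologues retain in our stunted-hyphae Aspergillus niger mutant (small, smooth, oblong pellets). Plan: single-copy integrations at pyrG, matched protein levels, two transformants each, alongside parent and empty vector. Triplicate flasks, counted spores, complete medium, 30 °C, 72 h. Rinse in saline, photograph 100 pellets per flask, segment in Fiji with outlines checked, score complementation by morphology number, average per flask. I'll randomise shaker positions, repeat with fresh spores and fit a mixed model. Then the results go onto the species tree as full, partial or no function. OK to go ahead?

Several common causes of false differences between orthologues are already covered. Single-copy integration at pyrG and matched protein levels limit position and dosage effects, while the empty vector accounts for the marker. Counted spores and randomised shaker positions address the sensitivity of pellets to inoculum and agitation, and checked outlines make segmentation errors an unlikely explanation for a consistent result.

The remaining question is what morphology number measures. As usually defined, it is twice the square root of area multiplied by solidity, divided by the product of the square root of pi, maximum diameter and aspect ratio. It approaches one for a smooth circle and falls with either elongation or a ragged edge. Because it is dimensionless, it does not register pellet size at all.

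That matters for a mutant whose pellets are small, smooth and oblong. Restored hyphal extension would plausibly make them larger, rounder and hairier. The size gain would be invisible, the rounder shape would raise the score, and the hairy fringe would lower it by reducing solidity. As a rough illustration, a smooth oval with an aspect ratio of 1.3 and a round, fringed pellet with a solidity of 0.75 could both score about 0.65. Full rescue could thus resemble no rescue, while a partial rescue giving round but still smooth pellets could score highest. Those errors would appear on the tree as evolutionary losses or gains. Also, if the parent is the mutant recipient, nothing in the design defines full function.

The shaker can be booked with two changes. Score complementation from pellet size, aspect ratio and solidity separately, using the same photographs, and include the native A. niger gene at pyrG as the full-rescue reference unless it is already among the six. How closely the shape effects cancel is uncertain, but there is a substantial risk that morphology number alone would misclassify the orthologues.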